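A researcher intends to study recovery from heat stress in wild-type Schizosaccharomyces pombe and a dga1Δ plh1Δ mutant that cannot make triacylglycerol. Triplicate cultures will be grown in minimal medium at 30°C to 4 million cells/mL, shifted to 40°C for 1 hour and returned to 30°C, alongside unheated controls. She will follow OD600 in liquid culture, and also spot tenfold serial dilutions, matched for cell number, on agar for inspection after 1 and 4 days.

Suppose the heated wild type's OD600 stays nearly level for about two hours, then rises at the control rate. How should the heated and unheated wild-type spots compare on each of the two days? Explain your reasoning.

Let's first ask whether the plateau could hide death, since dead cells still scatter light. We'll take a doubling time of roughly three hours. If only a tenth survived, they would need about ten hours to replace the starting biomass, and the OD curve would approach the control rate gradually. Even if killing explained the whole two-hour delay, survival would be about 60%, and we'd expect a slow initial rise. A flat stretch followed promptly by the full rate points to most cells pausing and then restarting.

Now we carry that onto agar. Spotted straight after heating, both samples start with equal cell numbers, but the heated cells lose about two-thirds of a doubling. They therefore have roughly 60% of the control biomass while growth remains exponential, a much smaller gap than one tenfold dilution step.

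After one day, we expect the heated spots to be slightly fainter, visible mainly at the denser dilutions. By day four, they should look essentially the same as the controls, growing to the same dilution with similar colony counts. Dense spots will have saturated, and two hours in 96 makes little visible difference to individual colonies. That pattern indicates delayed growth with viability preserved.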